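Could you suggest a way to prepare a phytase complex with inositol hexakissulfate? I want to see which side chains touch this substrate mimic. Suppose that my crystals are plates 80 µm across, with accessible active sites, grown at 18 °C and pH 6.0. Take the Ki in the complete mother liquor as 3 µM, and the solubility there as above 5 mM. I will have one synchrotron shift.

You would be asking a stand-in to bind in a solution selected for growing crystals. Molecules have their own working ranges, so a borrowed condition can make an effective one seem inert. With some phytase crystals, that means no density for the sulfated mimic at a pH where real substrate binds.

For that to happen, though, affinity has to be poor in the growth solution. Your Ki applies to that very liquid, salts included, and it is tight. At 5 mM ligand, [L]/([L] + Ki) exceeds 99.9%. The estimate is optimistic, but leaves ample margin.

So do an ordinary soak in mother liquor with 5 mM inhibitor, keep it in the cryoprotectant, and build the ligand from an omit map.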